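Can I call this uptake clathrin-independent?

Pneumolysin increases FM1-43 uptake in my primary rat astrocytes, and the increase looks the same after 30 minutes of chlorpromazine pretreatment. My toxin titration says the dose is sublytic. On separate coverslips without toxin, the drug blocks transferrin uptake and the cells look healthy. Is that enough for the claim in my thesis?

Validating each reagent separately is customary, but it misses damage they cause together. Chlorpromazine can make sublytic pneumolysin cytotoxic, and inhibition visible at lower toxin doses can then vanish. Evidence for this is limited, so check your astrocytes.

Count the propidium iodide-positive fraction during uptake with vehicle, each reagent and the pair. Repeat with progressively less toxin. Judge inhibition where stimulation persists, fewer than about 5% of cells stain, and the drug adds no injury. Until then, write only that chlorpromazine did not reduce uptake at your dose.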